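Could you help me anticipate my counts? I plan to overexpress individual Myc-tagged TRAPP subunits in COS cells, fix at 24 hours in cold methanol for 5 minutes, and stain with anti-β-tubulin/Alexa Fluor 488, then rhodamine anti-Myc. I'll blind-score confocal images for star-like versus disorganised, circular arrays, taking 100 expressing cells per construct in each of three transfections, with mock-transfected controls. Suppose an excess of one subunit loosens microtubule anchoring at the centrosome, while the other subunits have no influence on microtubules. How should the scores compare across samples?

A cell taking up your active construct accumulates the subunit over many hours, while its microtubules turn over in minutes to tens of minutes. Once anchoring weakens, released microtubules have ample time to spread and curve around the periphery before 24 hours. The subunit is still being made at fixation, so the cell has no opportunity to recover.

Could the cell lose its array on meeting the cold? That would take minutes of chilling while alive, as in a long ice-cold PBS wash. Methanol fixes a monolayer within seconds, so cells moved promptly from warm medium keep the arrangement they had.

I also considered whether Myc itself could rearrange microtubules. This short epitope has no expected affinity for them, and cells expressing the other subunits experience it too. At comparable expression, a tag effect would appear across constructs and could not explain one standing out.

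Expect that one subunit to give more disorganised, circular arrays and fewer stars in each transfection, probably most clearly in brighter cells. The others should score close to mock, with mostly stars and a background minority of disorganised arrays. The size of the gap depends on expression and how much anchoring weakens, but your design should reveal it.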